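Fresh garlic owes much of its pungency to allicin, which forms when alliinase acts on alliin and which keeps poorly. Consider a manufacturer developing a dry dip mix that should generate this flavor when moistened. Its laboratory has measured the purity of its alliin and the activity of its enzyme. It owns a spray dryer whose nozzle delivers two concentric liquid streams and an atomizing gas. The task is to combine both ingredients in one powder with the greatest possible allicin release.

The governing rule is to feed the substrate through the inner channel and the enzyme through the outer. Encapsulation custom suggests placing the protein at the center, but alliinase tolerates mild drying in maltodextrin very well. The larger loss comes from reaction in flight, and an enzyme core lowers the eventual yield by a fifth or more.

The likely reason is expressed by the Péclet number, Pe = κ/(8D). Here κ is the rate of decrease of squared droplet diameter, and D is the solute's diffusion coefficient. An enzyme diffuses slowly, has high Pe, and gathers at the receding surface, where solidification soon immobilizes it. Alliin has low Pe and can move toward the interior, which dries last. Supplying enzyme outside reinforces this separation. Supplying it inside brings the reactants together where water lingers.

In practice, dissolve maltodextrin at 3% in each feed. Add alliin to the inner feed at 1–4% of carrier mass. Add roughly one tenth as much enzyme to the outer feed, allowing for its activity. Deliver each liquid at 2.5 mL/min, using a 120 °C inlet and an outlet that does not exceed 50 °C.

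To evaluate the powder, rehydrate it for one hour and determine allicin. Stoichiometry allows 0.46 mg per mg of alliin, but the practical standard is an equivalent mixture of individually dried enzyme and substrate, which a successful powder will equal. Investigate any deficit by adding fresh enzyme to the solution. Renewed production reveals an enzyme shortage, while its absence indicates earlier substrate loss and calls for inspection of the feed routing and moisture control. Package the product dry and sealed, because humid air can exhaust most of it within a week.

This rule rests on a single reactant pair, carrier, and laboratory dryer, and the transport mechanism remains an inference. Try both configurations for any new system, particularly with reactants of similar size, slow reactions, or enzymes vulnerable at the droplet surface.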